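Cell fractionation is intended to show which proteins sit on the chromosomes. However, the loosely bound regulator YAP1 escapes as cells are broken and washed, and so appears mostly free. Histones, the tightly bound controls, give no warning.

Labelling cone cells in whole fish retinas can likewise give low counts despite crisp staining, probably because the treatment tears some cells away. Both methods seem to select for whatever is most securely attached.

**Worked case**

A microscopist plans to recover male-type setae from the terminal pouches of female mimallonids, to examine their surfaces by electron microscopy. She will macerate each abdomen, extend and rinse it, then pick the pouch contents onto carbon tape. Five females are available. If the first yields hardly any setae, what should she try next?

Collection here follows steps that can dislodge anything unanchored. Sound pouch walls, like retained histones, say nothing about what has escaped. Limited evidence shows that extension can expel most of the setae, so she might blame a poorly supplied female while discarding her sample as debris.

YAP1 can be chemically tethered beforehand, but here the precaution is to record and collect earlier. She should search the first dish, then place the next macerated abdomen in clean water and photograph it retracted, before brushing or flushing. She should extend it slowly, gather each side's contents into a labelled microvial for comparison with the male's deciduous setae, and photograph again. The paired images should distinguish a pouch that began empty from one that she emptied.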